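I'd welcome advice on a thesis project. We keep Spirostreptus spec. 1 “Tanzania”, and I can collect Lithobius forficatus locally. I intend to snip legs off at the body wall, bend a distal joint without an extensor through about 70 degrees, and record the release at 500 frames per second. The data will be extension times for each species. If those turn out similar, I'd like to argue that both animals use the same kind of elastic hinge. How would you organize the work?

A severed leg can still hold hemolymph, whereas a joint with both neighboring segments cut open cannot hold pressure. Only the second preparation tests your hinge idea. Expect whole legs of both species to straighten in under a second, but only the centipede's joints to work alone. I would organize it this way.

1. Use ethyl acetate to kill the animals, and hold them in 1× PBS. Keep your 70-degree bend throughout and limit repeats, which by themselves appear to slow the millipede's detached legs.
2. Film each leg in place, and again after removing it with the coxa undamaged.
3. Cut away the coxa and film again. Let the camera run, because the millipede's leg will now need several seconds.
4. Free the target joint by cutting the two adjoining segments at their midpoints. Mount it without pinching or gluing either end shut, then bend and release. Give this stage the most care, since your claim rests on it. The centipede's joint will stay fast, and the millipede's will not extend.
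5. In joints that recoil, cut through the membrane from the ventral side, leaving just the dorsal hinge, and retest. The centipede's extension will almost disappear.
6. Follow up the millipede's slowing. Its narrow coxa probably keeps fluid in, but cutting might instead injure elastic muscles or a long tendon. Prick a small vent in a fresh detached leg, avoiding joints and muscle attachments, and compare it with an unvented leg given the same number of bends. If venting slows it, try refilling and sealing it, taking care not to inflate it.

Reserve the elastic hinge claim for the centipede's open joints. For the millipede, attribute the recoil to trapped fluid if venting slows it and refilling restores the speed, and otherwise write that the cause is unresolved.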